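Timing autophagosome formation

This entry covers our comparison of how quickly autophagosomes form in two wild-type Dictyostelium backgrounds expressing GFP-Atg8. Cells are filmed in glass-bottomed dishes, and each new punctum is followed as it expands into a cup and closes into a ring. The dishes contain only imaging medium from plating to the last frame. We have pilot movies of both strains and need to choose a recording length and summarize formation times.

1. Check what the cells are exposed to. When flux is inferred from puncta gained under a lysosomal inhibitor, the drug can add nonautophagic dots, and an autophagy-null strain is needed to cap treatment time. These dishes contain only medium, so there is no drug exposure to cap. Proceed from the wild-type pilots.
2. Choose a recording length several times the duration of a typical event. Short movies preferentially miss the beginning or end of slow events.
3. Use the lowest illumination that resolves cups, and keep settings and temperature the same for both strains. Bleaching hides structures, and light damage can change their behavior.
4. Time each event from first appearance to ring closure, with the strain names concealed. Fixed criteria keep expectations from influencing the scoring.
5. Repeat on three separate days and compare the daily means, since events within one dish are not independent replicates. Report the result as formation time, because the movies do not measure degradation.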